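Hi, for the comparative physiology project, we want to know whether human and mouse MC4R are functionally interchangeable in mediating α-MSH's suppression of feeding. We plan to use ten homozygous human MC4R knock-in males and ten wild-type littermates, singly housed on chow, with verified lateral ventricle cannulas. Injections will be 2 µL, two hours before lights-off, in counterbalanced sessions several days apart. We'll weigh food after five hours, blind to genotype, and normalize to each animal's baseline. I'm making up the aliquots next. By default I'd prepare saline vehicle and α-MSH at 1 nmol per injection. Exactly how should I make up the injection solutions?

Your default works out to 0.5 mM, or about 0.83 mg/mL for a molecular weight of 1,665. At that concentration, losses to plastic should be minor, so you don't need carrier albumin. The peptide does bring acetate or trifluoroacetate with it, and residual acid can lower the pH of unbuffered saline, so buffered saline makes a better matched vehicle. Injection stress and volume effects are covered by your counterbalanced vehicle sessions.

α-MSH also activates MC3R, but both genotypes retain that receptor, and acute feeding suppression is mainly mediated by MC4R. The larger difficulty is the dose. One nanomole in roughly 40 µL of cerebrospinal fluid initially gives about 25 µM, far above the receptor's nanomolar working range. Degradation and diffusion make tissue exposure much lower, so this doesn't prove saturation, but as I recall, 1 nmol is already a strongly effective dose in mice. If it lies near the plateau, a severalfold less responsive receptor could suppress feeding just as much, and you would wrongly call the two interchangeable.

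That risk is enough to replace the single dose with a series: vehicle plus 0.03, 0.1, 0.3, 1 and 3 nmol, counterbalanced within each mouse. The range is my estimate of what will span the rising part of the curve.

Dissolve 1 mg of net peptide, preferably the acetate salt and corrected for the certificate's peptide content, in 400 µL of sterile, preservative-free phosphate-buffered saline at pH 7.4. This gives 1.5 mM, or 3 nmol per 2 µL. Mix 100 µL of that with 200 µL of vehicle for the 1 nmol solution. Dilute 30 µL of each with 270 µL of vehicle for 0.3 and 0.1 nmol, then dilute the 0.3 nmol solution the same way for 0.03 nmol. Freeze all five solutions and the vehicle at −80 °C as coded, single-use 10 µL aliquots in low-binding tubes.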